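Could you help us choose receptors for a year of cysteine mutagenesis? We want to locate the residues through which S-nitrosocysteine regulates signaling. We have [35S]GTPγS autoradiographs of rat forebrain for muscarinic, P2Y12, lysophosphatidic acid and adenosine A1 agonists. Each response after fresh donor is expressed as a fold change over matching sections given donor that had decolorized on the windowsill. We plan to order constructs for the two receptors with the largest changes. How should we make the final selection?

Hold the order until you know what the windowsill solution does by itself, because it is the denominator of every score. Two days in light and air can leave S-nitrosocysteine strongly inhibitory, with hardly any receptor-stimulated binding surviving. Your largest fold changes could simply mark the smallest denominators. A1, which fresh donor scarcely alters, might look like an excellent target, and an inhibited receptor might look enhanced.

Start by running that solution as its own treatment beside untreated and pH-matched vehicle sections for all four receptors. If everything falls, including A1, suspect nonspecific interference and discard the ranking. If it proves inactive, it remains a usable control. Decolorization cannot settle this, and the evidence for inhibition covers just one aging condition, so yours needs checking.

Then rebuild the shortlist as follows.

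1. Immediately before each run, react equal volumes of 100 mM thiol, 100 mM sodium nitrite and 150 mM HCl for ten minutes in darkness. Neutralize with 1.5 volumes of 100 mM NaOH and quantify at about 335 nm.
2. Give 0.5–1 mM donor during a one-hour, light-protected GDP loading step. Include 1 mM EDTA and omit dithiothreitol.
3. Collect basal values for each treatment and score 100 × (treated agonist − treated basal) / (untreated agonist − untreated basal). Rank reproducible departures from 100 in either direction. Expect muscarinic responses to rise and P2Y12 and lysophosphatidic acid responses to fall.
4. Keep candidates whose changes disappear when labeling includes 1 mM dithiothreitol or reduced glutathione.
5. Require the same behavior with fresh S-nitrosoglutathione, and no comparable effect from nitroprusside or 8-bromo-cGMP.

Choose your constructs from the receptors that pass. These tests support S-nitrosylation but leave S-thiolation open. They also do not show that the modified cysteine lies on the receptor itself, so begin with a small set of mutants.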